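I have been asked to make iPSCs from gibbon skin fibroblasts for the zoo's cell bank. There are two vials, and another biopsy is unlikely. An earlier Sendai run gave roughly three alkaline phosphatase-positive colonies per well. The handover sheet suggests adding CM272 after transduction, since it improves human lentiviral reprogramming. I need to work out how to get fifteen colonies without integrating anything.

My first thought is that an enhancer could cost me a few colonies at worst, which spare wells would cover. But what does this vector need? Sendai has to keep copying its RNA, and CM272 turns on antiviral interferon genes in human fibroblasts. In those cells the pairing can wipe out the entire yield. More accessible chromatin is useless once the factors are gone, so my worst case is zero in every treated well.

The human evidence is thin, the interferon link is inferred, and I don't know how gibbon cells respond. With two vials, I will be cautious. Fifteen colonies at three per well means five untreated wells, so I'll seed eight.

If cells remain, I'll give some 200 nM for 48 hours and measure OAS1, MX1 and MX2 with primers checked for gibbon. A rise would strengthen my concern. Any combination test gets just three wells per arm, with vector RNA and viability followed through the first week. Healthy cells losing vector would point to restriction.

Should I need the enhancer after all, I'll try it after episomal transfection.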